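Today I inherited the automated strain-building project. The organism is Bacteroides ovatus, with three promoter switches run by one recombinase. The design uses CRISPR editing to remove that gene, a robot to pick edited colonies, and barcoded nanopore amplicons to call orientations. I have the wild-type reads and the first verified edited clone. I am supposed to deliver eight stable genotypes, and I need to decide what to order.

Each edited colony records its founder's orientations when flipping stopped, so my robot would mostly resample the dominant genotype. What I need is a replicating plasmid expressing the recombinase. I will put it into the existing clone and select until reads show every switch well mixed. Plasmid expression can flatten the native bias, but the precedent is slim, so I will compare against the wild-type reads. Then I will passage without antibiotic, confirm plasmid loss, and barcode only cured clones, whose new combinations should stay fixed.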